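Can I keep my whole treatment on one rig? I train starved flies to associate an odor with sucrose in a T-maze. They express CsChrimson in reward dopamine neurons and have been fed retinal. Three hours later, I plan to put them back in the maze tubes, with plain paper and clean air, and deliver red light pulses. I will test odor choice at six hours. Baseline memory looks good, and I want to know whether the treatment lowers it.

Yes, go ahead in the maze.

The container becomes a concern when you try to weaken this memory by letting flies eat sucrose again. That calls for housing-type agar vials without added odor, because sugar in maze tubes, or sugar with a new odor, spares the memory. Vials work even after training in vials, so it is not a matter of switching context.

Your treatment, however, is direct activation of reward dopamine neurons. The loss produced that way does not share the container requirement, and you can use an ordinary optogenetic design.

1. Prepare experimental flies alongside driver-only and effector-only controls, with the same retinal feeding and starvation. Shield them from light that would activate the channel.
2. Train reciprocal sets, swapping which odor comes with sucrose, and rest them on sugar-free agar.
3. At three hours, load the maze tubes and illuminate half the groups of each genotype. Measure the light intensity at the tube position, and keep the pulse schedule fixed.
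4. Give the remaining groups equal time in the tubes without light. Alternate which treatment goes first, and check that the lamp does not warm the tubes.
5. Put all groups back on agar, then run the choice test in darkness at six hours.
6. Score each set as (flies at the rewarded odor − flies at the other odor) / all flies. The mean of a reciprocal pair is one replicate, and you should aim for ten or more per condition.
7. Test whether light lowers the score more in experimental flies than in the genetic controls, after confirming that unlit flies still remember.

The evidence for this exception comes from a single laboratory, and your lit and unlit groups will show whether your driver and light settings are effective. Report any drop as reduced memory expression, because choice scores cannot establish erasure.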